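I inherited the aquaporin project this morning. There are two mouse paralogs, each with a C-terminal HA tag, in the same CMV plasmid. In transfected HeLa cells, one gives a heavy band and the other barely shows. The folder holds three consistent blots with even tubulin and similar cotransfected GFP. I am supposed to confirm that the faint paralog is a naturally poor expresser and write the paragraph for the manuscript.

What would justify "naturally"? Every blot used one backbone, which could be holding back one coding sequence while barely hindering the other. A fourth repeat would carry the same bias, and tubulin and GFP would still look fine. In another plasmid, the whole gap might close.

So my first job is cloning. I'll read our vector sequences from promoter to start codon, pick one with a different 5′ UTR, and transfer both paralogs with HA and Kozak sequences untouched. The strong one has to move too, since it might also rise.

Then I'll run the four constructs together, two DNA preps each, with lysate dilutions to find the quantifiable range. For each backbone I want R = faint paralog / strong paralog, corrected for tubulin, across repeat experiments.

A shift in R means I write "vector dependent," and R near one rules out the proposed wording. A stubborn gap would justify looking at mRNA and turnover. There is too little evidence to guess the odds, so the paragraph waits for that blot.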